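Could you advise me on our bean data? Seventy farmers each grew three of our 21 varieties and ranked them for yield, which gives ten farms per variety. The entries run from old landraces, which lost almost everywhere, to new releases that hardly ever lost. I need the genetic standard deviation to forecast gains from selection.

Hold off on the forecast, because it would probably be too pessimistic. If you estimate variety means from ranks and then fit an inverse-variance-weighted random-effects model, your near-constant winners and losers get huge variances and almost no weight. That shrinks the estimated genetic standard deviation.

Plot each mean's quasi-variance against the mean. If both ends shoot upward, keep every variety and recruit more farmers. Thirty per variety generally suffice when the genetic standard deviation is under twice the residual one; beyond that, you may need over 100. Those figures are rough, so simulate your design first.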